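When a response needs only a sliver of normal activity, much of that activity can vanish unseen. Take immune cells treated with chloroquine. They can lose some of the surface molecules that present antigen, yet stimulate T cells normally when flooded with ready-made peptide. The excess probably keeps the response at its limit, so impaired cells are declared intact.

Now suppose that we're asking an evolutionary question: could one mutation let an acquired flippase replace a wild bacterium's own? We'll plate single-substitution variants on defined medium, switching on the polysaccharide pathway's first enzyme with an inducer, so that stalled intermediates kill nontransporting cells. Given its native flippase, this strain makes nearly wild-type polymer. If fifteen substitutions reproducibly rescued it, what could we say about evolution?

Think of the colony as our T cell response, and the engineered promoter as the condition that may be flattering it. Newly acquired activities tend to be weak, and these may only just keep cells alive. We'd announce fifteen one-step evolutionary routes when the wild bacterium might have few, or none.

You'll object that polymer output is nearly normal. But it was measured with an efficient flippase, so it can't tell us what a weak one needs to survive. Although the reason is unsettled, variants selected like this often fail once pathway entry is natively controlled.

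So restore that control. Install each of the fifteen at the native flippase locus, retaining its promoter and ribosome-binding site, while an inducible native flippase keeps the cells alive. Withdraw inducer and score colony number and size. Count a substitution as sufficient only if growth and polymer persist after the supporting copy is deleted.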